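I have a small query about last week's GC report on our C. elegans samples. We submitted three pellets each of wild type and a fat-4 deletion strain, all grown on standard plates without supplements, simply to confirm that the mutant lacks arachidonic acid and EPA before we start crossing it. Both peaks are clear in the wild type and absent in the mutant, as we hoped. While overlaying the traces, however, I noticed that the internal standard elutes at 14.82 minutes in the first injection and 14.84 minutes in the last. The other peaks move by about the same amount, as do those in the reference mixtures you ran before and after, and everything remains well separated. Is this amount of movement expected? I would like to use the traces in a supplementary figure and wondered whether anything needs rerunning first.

Yes, that amount of movement is expected, and nothing needs rerunning. A shift of 0.02 minutes is just 1.2 seconds, or about 0.13% of the retention time, which is ordinary drift over a GC sequence. The sample peaks and reference mixtures moved together and remain well separated, so the assignments stand. The absence of arachidonic acid and EPA is the expected fat-4 phenotype, and you can go ahead with your crosses.

For the supplementary figure, I would do the following:

- Show a representative trace from each strain on the same time axis, with no realignment.
- Label the internal standard and mark the positions of arachidonic acid and EPA on both traces.
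- State in the legend that three pellets per strain were analysed, that peaks were identified against reference mixtures, and that both fatty acids were "not detected" in the mutant.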